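When can a gene that reads perfectly still be useless? Some bacterial genes contain a run of one base that varies in length, and are scored as active whenever the reading frame survives. But an in-frame change can add an amino acid and, for unknown reasons, abolish detectable enzyme activity. The scoring rule then counts too many active isolates.

The general difficulty is that passing one necessary test says little about the tests that remain. Keep that in mind for a design problem.

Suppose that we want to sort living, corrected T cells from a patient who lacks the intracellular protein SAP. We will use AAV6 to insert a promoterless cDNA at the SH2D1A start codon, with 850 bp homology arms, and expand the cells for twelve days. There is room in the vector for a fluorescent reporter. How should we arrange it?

We must choose a stand-in for something we cannot see in live cells, and any stand-in that can succeed alone will overcount. Many of you would give GFP its own strong promoter, behind a polyA. Green would then be our intact reading frame, and SAP our enzyme activity. We could sort a beautifully pure population that remains uncorrected.

You could not deduce how badly this can go. At SH2D1A, about half the cells can be green with essentially no SAP. Suppression of the native promoter is a possible explanation, though the evidence is narrow and such donors work at some other loci.

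So let one promoter, the native one, drive both. Use cDNA without its stop codon, then P2A, GFP, WPRE and polyA, staying below about 4.7 kb. Here that gives normal SAP levels. Before sorting, stain a sample and confirm that the SAP-positive and green fractions agree.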